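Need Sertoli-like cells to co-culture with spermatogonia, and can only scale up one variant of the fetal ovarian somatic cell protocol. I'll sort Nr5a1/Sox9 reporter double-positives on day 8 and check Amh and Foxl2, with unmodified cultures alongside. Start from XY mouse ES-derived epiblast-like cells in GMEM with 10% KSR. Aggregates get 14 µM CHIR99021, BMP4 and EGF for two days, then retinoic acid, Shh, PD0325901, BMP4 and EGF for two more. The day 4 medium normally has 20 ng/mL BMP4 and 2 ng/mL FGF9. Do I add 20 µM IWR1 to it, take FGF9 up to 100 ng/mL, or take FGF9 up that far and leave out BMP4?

These cells are XY, but they are passing through a protocol built to make ovarian support cells, and a Y chromosome will not necessarily override that. In the embryo, Sox9 and FGF9 reinforce each other while Wnt4 and Rspo1 oppose them through β-catenin. By day 4 the CHIR has been gone for two days, yet emerging gonadal cells can make their own Wnt signals. I therefore want the variant most likely to let Sox9 become established.

Raising FGF9 fiftyfold is tempting, but it mainly sustains a testis program already under way, in large part by opposing Wnt. It also arrives straight after MEK inhibition and could expand other mesoderm. Leaving out BMP4 might reduce an ovarian influence, but it removes a signal present throughout the induction, risking Nr5a1-positive yield while still leaving Wnt unblocked. IWR1 stabilizes the β-catenin destruction complex, so it acts on the opposing pathway directly, with BMP4 and some FGF9 still available.

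Would it block the Wnt signal needed to make the right mesoderm? That requirement is largely met during the first two days, well before addition. The dose is fairly high and could cost some cells, but the unmodified cultures will make a serious loss obvious. Treated cultures also receive solvent, probably around 0.2% DMSO or less, which I would not expect to produce a coordinated Sertoli program.

I also wonder whether the sort could mistake some other change for success. Sox9 alone could mark cartilage or kidney lineages, and Nr5a1 alone could mark adrenal or other steroidogenic cells. Requiring both excludes most of those, and high Amh with low Foxl2 would separate Sertoli-like cells from granulosa-like or undecided ones. The planned readouts already cover this, so I see no need to add another.

Mechanism favors one option, though it cannot promise the yield. Add 20 µM IWR1 to the day 4 medium, keep BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, and sort on day 8 as planned.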